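Can I tell from a construct's design whether it will work? I have been reading about two small secreted fungal proteins that substitute for each other. An identical tag at the same position spares one and inactivates the other, although the dead fusion reaches the right compartment. Nobody knows why. Evidently a reasonable-looking site still needs a functional test.

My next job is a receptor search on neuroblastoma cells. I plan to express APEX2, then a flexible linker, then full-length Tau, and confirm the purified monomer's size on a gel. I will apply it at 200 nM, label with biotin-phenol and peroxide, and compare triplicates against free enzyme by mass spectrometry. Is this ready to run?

I am trusting a single tagged design, and an addition can disable a protein while routine checks look fine. My correct gel band would be like the fungal protein's correct location, which says nothing about function. If my fusion cannot bind, I will see little enrichment and wrongly decide that there is no receptor.

The fungi cannot tell me which end to choose, but for Tau that is known. N-terminal APEX2 can abolish cell binding with the heparin-binding repeats intact, probably by hiding an N-terminal binding region. I cannot count on my linker to prevent that.

So I will first make the C-terminal fusion. Both orientations and free enzyme go onto cells at matched doses around 200 nM, serum-free, for 30 minutes at 4 °C. After cold washes and immunoblotting, I will label only with a fusion whose signal above free enzyme rises with dose.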